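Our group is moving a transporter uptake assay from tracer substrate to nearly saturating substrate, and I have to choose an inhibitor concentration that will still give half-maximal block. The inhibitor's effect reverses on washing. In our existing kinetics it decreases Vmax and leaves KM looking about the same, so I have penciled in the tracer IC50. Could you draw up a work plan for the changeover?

Remeasure before committing to that dose, since it may be around threefold too high. Adding substrate changes which conformations are available. A carrier that rests facing outward but returns slowly will spend much of its working time facing inward, helping any inhibitor that binds better there. The telltale drop in KM is often smaller than the uncertainty of the fit.

Begin with the experiment that matters most. On the same day, titrate inhibitor fully at substrate concentrations of 0.05, 1 and 5 times KM, adding your intended concentration if it differs. Verify that uptake is proportional to time, and keep preincubation and order of addition consistent with the earlier kinetics.

Second, divide the IC50 at 0.05 KM by that at 5 KM and attach confidence limits. Only a well-determined ratio near 1 justifies your penciled dose. Competitive behavior gives around 0.2, uncompetitive behavior around 20, and mixed binding falls in between.

Third, define θ = [S]/(KM + [S]) and fit IC50 = 1/[(1 − θ)/Kic + θ/Kiu]. Insert your new substrate concentration to get the dose. Kic and Kiu describe apparent inhibition of idle and saturated carrier, and cannot be read as state affinities without modeling the cycle.

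Fourth, revisit the old kinetics. If a fraction f of Vmax survived, KM should have changed by the factor f + (1 − f)Kiu/Kic. Error limits admitting both that factor and no change are inconclusive. Limits rejecting the factor call for checking equilibration and procedural differences.

Fifth, seek independent support through radioligand displacement. If replacing sodium with potassium turns your carrier inward, an outward binder should lose affinity, a mixed inhibitor should roughly keep it, and an uncompetitive one should gain it.

Finally, graph 1/bound radioligand against inhibitor at several substrate concentrations. Parallel lines show that substrate and inhibitor exclude each other, which does not rule out uncompetitive uptake kinetics.

Evidence for the size of the shift is narrow, and another slow step or altered gradients could change it. Confirm your chosen dose under the final assay conditions.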